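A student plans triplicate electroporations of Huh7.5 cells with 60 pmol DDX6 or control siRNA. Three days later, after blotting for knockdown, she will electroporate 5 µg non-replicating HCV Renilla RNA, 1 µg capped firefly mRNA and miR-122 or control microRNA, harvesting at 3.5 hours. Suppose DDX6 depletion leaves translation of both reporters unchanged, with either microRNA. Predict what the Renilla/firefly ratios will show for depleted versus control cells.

Each light signal depends on how much RNA enters, how long it survives, how well it is translated and how much enzyme is recovered. Depleted cells might tolerate the second electroporation differently, but both RNAs share the cuvette, cells and lysate, so differences in delivery, survival and recovery largely cancel. RNA left outside is degraded or washed away without making any enzyme.

Inside the cell, the templates can be translated, stored or destroyed, and the HCV RNA cannot replenish itself. Decay need not cancel, because DDX6 promotes decapping, which could affect firefly mRNA, whereas the uncapped HCV RNA relies on miR-122 for protection. However, luciferase accumulates from soon after delivery, which blunts the effect of decay in a short assay. As a rough illustration, doubling one template's half-life from three to six hours raises its output at 3.5 hours by only about 20%. A twofold shift would need a large, selective change in an already short-lived RNA, and nothing here points to that. There is also little reason for DDX6 loss to alter the turnover of either finished enzyme.

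You should therefore expect about the same Renilla/firefly ratio in depleted and control cells, giving a depleted/control value near 1 with either microRNA. Added miR-122 will probably raise the ratio by a similar factor in both groups, though perhaps modestly, since Huh7.5 cells already make their own.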